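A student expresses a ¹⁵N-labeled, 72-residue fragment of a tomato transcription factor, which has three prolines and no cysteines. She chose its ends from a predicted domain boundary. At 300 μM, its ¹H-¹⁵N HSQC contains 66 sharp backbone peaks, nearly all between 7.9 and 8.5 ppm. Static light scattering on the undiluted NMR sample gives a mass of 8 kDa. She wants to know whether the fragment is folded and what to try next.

**1. What is the usual reading, and when does it fail?**

Clustered amide peaks are usually read as disorder. That fails when a folded domain aggregates, because its core signals broaden away and leave only flexible parts visible. A suspect sample should be recorded again near 20 μM, with up to about 10 mM CHAPS. Because detergent may hinder binding, its interactions should also be tested without CHAPS by observing a labeled partner.

**2. Could that explain this spectrum?**

No. At roughly 110 Da per residue, one chain weighs about 8 kDa, which matches the mass measured in the NMR sample itself. The fragment is a monomer. The peak count agrees, since 72 − 3 − 1 = 68 are expected and 66 are visible.

**3. What should she do next?**

She should accept that the fragment is largely disordered in this buffer and skip the detergent series. With no cysteines, it has no disulfides to scramble. She should check whether related proteins need a cofactor, then try a construct with longer ends.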